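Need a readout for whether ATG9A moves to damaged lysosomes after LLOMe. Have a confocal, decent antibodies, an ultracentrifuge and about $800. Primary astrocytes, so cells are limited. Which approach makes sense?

Use immunofluorescence and measure endogenous ATG9A at galectin-3-positive lysosomes. It needs only a few coverslips and distinguishes damaged lysosomes from intact ones. Gradients would consume millions of cells, and damage can change how lysosomes fractionate.

1. Plate about 20,000 astrocytes per coated 12 mm coverslip and allow two days to settle.
2. Pilot 0.5 and 1 mM LLOMe for 30 minutes. Choose the lowest dose that gives clear galectin-3 puncta without detachment.
3. Compare vehicle with 15, 30 and 60 minutes of treatment, since recruitment may be transient.
4. Fix in 4% paraformaldehyde for 15 minutes. Block and stain in 1% BSA with 0.05% saponin, which preserves small vesicles better than Triton.
5. Stain ATG9A, LAMP1 and galectin-3 with antibodies from different hosts. Include single stains and a secondary-only control.
6. Collect short stacks with a 63x oil objective at fixed settings, covering 20 to 30 cells per condition in each of three independent preparations.
7. In Fiji, draw line profiles across lysosomes in each condition, since ATG9A travels on vesicles that may stop beside them. If the peaks coincide, divide background-subtracted mean ATG9A intensity in the LAMP1 mask by that in cytoplasm well away from lysosomes. A nearby reference could include recruited vesicles and make a gain look like a loss.
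8. If the peaks are offset, measure distances from ATG9A puncta to lysosomes in all conditions with the DiAna plugin. Control for crowding by shuffling puncta within the same region.
9. Compare treatments using preparation means, then compare galectin-positive and galectin-negative lysosomes within treated cells.

The main trap is the bright Golgi pool of ATG9A, which overlaps perinuclear lysosomes by chance. Exclude that region consistently, ideally using a Golgi marker. The flat astrocyte periphery is the easiest place to measure.

Spend the money on any missing antibody and an ATG9A siRNA to verify the staining. If galectin-3 is weak in your cultures, ALIX marks damage at early times.

If neither enrichment nor distance changes, ATG9A vesicles may visit only briefly, in which case try live imaging of weakly expressed tagged ATG9A and LAMP1. Avoid LysoTracker as the marker, because damaged lysosomes lose it. If you later need biochemical support, do lysosome immunoprecipitation in a cell line.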